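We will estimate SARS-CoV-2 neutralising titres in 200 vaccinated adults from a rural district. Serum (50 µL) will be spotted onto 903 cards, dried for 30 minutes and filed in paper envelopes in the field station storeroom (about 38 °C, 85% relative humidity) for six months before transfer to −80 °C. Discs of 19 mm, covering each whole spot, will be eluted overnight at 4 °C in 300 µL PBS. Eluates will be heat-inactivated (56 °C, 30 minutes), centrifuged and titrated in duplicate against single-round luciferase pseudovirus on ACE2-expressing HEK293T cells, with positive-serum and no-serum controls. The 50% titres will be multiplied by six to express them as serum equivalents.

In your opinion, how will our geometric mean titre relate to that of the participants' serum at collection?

On its face, the method should recover the serum titre. Each disc contains the whole 50 µL, elution into 300 µL gives about a sixfold dilution, and multiplying by six corrects for it. Antibodies also keep well on cards that are properly dry and cool.

These cards will be neither. Thirty minutes is too short for reliable drying, and paper envelopes offer no barrier to 85% humidity, so the spots will remain moist at 38 °C for six months. Those conditions promote antibody aggregation, chemical degradation and mould growth, and make the remaining protein harder to elute. Transfer to −80 °C will stop further damage but cannot reverse it. The positive-serum and no-serum controls will look normal because they never shared that storage.

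The loss is likely to be large, although its size cannot be predicted or assumed equal across samples. Since eluates are already diluted sixfold, weaker sera may fall below detection and make vaccinated people appear to lack neutralising activity.

The cards should instead be dried for several hours, sealed in foil bags with desiccant and humidity indicators, and refrigerated or frozen promptly. Paired frozen serum from a subset would measure recovery.

As the protocol stands, storage damage will decide the result. Your geometric mean titre will be substantially below that of the serum at collection, quite possibly by severalfold or more.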